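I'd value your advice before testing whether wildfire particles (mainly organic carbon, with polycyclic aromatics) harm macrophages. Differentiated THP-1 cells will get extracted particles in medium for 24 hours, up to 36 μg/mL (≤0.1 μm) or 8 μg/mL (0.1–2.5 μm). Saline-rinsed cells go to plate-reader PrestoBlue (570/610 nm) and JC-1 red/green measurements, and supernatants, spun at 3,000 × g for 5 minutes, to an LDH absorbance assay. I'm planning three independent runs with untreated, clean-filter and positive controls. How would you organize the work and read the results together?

My first thought is whether the particles could change the readings themselves. Organic smoke absorbs mostly in the ultraviolet and blue, and polycyclic aromatics mainly need ultraviolet excitation to fluoresce. PrestoBlue works well away from those wavelengths, and rinsing removes most free material. JC-1's green channel is somewhat closer, but retained particles would need to rival a bright dye to shift the ratio much, which seems unlikely at these doses.

LDH is more exposed, since that spin won't clear ultrafine particles. Assuming a rough absorption of 1 m²/g near 500 nm, 36 μg/mL over a 3 mm path adds about 0.05 absorbance units before reagent dilution. That could colour a marginal result, but is small beside a lysis signal and can be subtracted. Substantial enzyme adsorption or dye reduction also seems unlikely with so little, mostly organic, material.

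I also wonder about rinsing away injured cells. That would lower PrestoBlue and both JC-1 channels, but a look at the wells before and after rinsing should reveal any loss large enough to matter.

I'd go ahead as planned, using parallel plates for PrestoBlue and JC-1 and collecting LDH supernatants before rinsing. I'd include detergent for maximum lysis, CCCP or FCCP for depolarization, and matched clean-filter extract. At the top doses, I'd add cell-free particle blanks, exposed cells without dye, and one particle-spiked lysate, expecting only small corrections. The size fractions should be compared at shared concentrations up to 8 μg/mL.

I'd then read a lower JC-1 ratio with preserved PrestoBlue and LDH as mitochondrial stress without cell death. Lower PrestoBlue without LDH release suggests metabolic suppression or fewer attached cells, while lower PrestoBlue with higher LDH indicates cytotoxicity with membrane damage. If all three stay flat and the positive controls work, I'd report no detectable harm by these measures at these doses over 24 hours.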